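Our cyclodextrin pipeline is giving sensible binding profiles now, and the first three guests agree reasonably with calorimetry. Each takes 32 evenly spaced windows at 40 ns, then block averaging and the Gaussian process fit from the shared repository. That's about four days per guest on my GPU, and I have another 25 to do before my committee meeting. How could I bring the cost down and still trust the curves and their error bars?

I would aim for about 16 windows of 15 ns, which is roughly 18 hours per guest, or 19 days for all 25 instead of 100. A Gaussian process fit to mean forces needs little histogram overlap, so you probably have more windows than you need, and you can test that without new simulations.

1. Reanalyze your three finished guests with 16 and 12 windows, truncated to 10, 15 and 20 ns, keeping the usual equilibration discard. Choose the cheapest design that reproduces the full profile and binding free energy within your tolerance, perhaps 1 kJ/mol. Confirm that the repository fits forces, since smoothing a WHAM profile still requires overlap.

2. Test the error bars by comparing fits from separate time segments and alternate windows. About two thirds of the differences should fall within one combined standard error. Check that block errors still plateau in the shorter runs. If the fit fixes its noise at those errors, it ignores kernel mismatch and can shorten its length scale to chase scatter. Yours may be fine, but compare with inferring the noise alongside the kernel, using one variance for forces and another for any histogram values. With fewer windows, sample these parameters, which takes minutes, since optimizing tends to understate uncertainty. Confirm that the error bars grow as you remove data.

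3. Concentrate windows in the cavity and at the rims, leaving just two or three on the bulk plateau, where 5 to 10 ns often suffices.

4. Run each new guest for 10 ns per window, then extend only the windows that drift or contribute most to the binding uncertainty. Add windows where the fit is uncertain between points, and stop at a preset error target.

5. Improve throughput by running several windows at once on the GPU, using NVIDIA MPS if available, since small systems rarely fill a card. If you use 2 fs steps, hydrogen mass repartitioning with 4 fs can nearly double the speed. Validate it on one known guest.

The main risk with short runs is a guest that never flips inside the cavity, giving small error bars on an incomplete answer. Start asymmetric guests in both orientations and combine their binding constants, allowing extra time for this. Run your bulkiest guest early with an independent repeat, and keep the longer protocol for any that fail these checks.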